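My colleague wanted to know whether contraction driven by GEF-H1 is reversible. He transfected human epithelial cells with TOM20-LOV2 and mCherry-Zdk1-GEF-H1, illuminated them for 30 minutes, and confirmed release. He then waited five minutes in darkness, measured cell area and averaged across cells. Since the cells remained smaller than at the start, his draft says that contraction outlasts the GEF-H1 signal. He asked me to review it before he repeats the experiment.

The draft has not shown that the GEF-H1 signal ended. Although LOV2 reverts in tens of seconds, the plain anchor is prone to aggregation and can release this cargo well while retrieving it poorly. The cells may be contracted simply because GEF-H1 is still free. I recommend repeating the work as follows.

1. Run a pilot at the full exposure, following the cargo through darkness. Keep the present anchor only if recapture is complete.

2. Otherwise, rebuild it in the order TOM20, coiled-coil linker, moxBFP, coiled-coil linker, LOV2. Save the moxBFP image for last, because its excitation triggers release.

3. Record at least twice the number of cells the analysis requires. After prolonged light, expect about half to fail even with the rebuilt anchor.

4. Start with about 3 µW near 427 nm for 30 minutes, reduce the power in three steps over 10 minutes, and leave 33 minutes of darkness. Calibrate the power against release on this microscope.

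5. Read cytosolic cargo as the minimum epifluorescence intensity in a region that avoids the nucleus and dense mitochondria. TIRF values can differ too much between experiments to pool.

6. Correct for bleaching and compute R = (F_lit − F_end)/(F_lit − F_base) for every cell, where base precedes illumination, lit is full release and end follows darkness. Complete recovery gives 1, and none gives 0. Check that mitochondria regain cargo, and inspect for aggregates. Let both rate and plateau vary in any decay fit.

7. Judge relaxation only in cells that recaptured cargo, and state how many were left out. An overall average would make mixed successes and failures look like uniform partial recovery.

This advice rests on one cargo in one cell line. The gain from the new anchor has not been quantified, and the roles of cargo, expression and exposure remain unresolved, so his own pilot should decide the construct.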